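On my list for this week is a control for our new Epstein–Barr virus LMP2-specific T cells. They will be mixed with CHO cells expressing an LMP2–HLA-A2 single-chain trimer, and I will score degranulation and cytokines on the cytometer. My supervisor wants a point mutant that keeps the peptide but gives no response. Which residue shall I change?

Most people would reach for K66A. Yet a hepatitis B-specific line responds to that mutant, and mine might too. V152E shuts down that line and an unrelated receptor, which makes it my better opening bet, though two specificities cannot guarantee a third. I need it in the LMP2 trimer, with surface HLA-A2 equal to wild type, so that low expression cannot fool me. I will order V152E primers today, and accept the mutant only if our cells respond to wild type while treating it like untransfected CHO cells.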